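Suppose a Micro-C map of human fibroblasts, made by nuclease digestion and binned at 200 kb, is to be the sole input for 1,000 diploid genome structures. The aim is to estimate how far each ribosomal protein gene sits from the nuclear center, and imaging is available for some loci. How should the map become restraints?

Ligation counts pool many nuclei, so a contact of probability p belongs in about 1,000p structures: eight at 0.008, two at 0.002. Interchromosomal contacts are individually rare but numerous, so discarding them as noise removes many restraints. In equivalent models from simulated fibroblast Hi-C, a 0.008 cutoff distorts radial positions, while 0.002 recovers them.

Therefore lower the interchromosomal cutoff separately, in stages, to about 0.002, converging each time. Because the benefit isn't established for experimental Micro-C, also build an otherwise identical 0.008 model. Use whichever better matches the imaging, fitted in neither.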